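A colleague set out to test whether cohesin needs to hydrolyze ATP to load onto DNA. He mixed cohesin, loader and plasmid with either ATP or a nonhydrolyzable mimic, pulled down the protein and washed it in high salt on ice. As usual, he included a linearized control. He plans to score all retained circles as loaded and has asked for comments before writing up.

This scoring could wrongly make hydrolysis look dispensable. Blocking it can leave DNA encircled between cohesin and the loader, short of completed loading. That intermediate keeps circles in cold salt and loses linear DNA, so his control cannot identify it. He should repeat the experiment, giving every washed sample 60 minutes at 32°C in 500–750 mM NaCl without nucleotide, and score only what remains. The intermediate comes apart, while complexes loaded through hydrolysis largely endure. These conditions rest on fission yeast work, so he should confirm the timing with his own proteins and analog.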